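Can seeing nothing improve a test score? It probably can when people sort briefly flashed symbols. If the hardest symbols to see all belong in one category, a blank impression hints at the answer. That sorting rule then outscores another without being processed any better.

Brain imaging has a similar problem. One MRI index estimates water movement along the spaces around vessels, but nerve fibres running the same way add to the signal. Regions with more such fibres score higher. Each measure rewards something besides its target, and the groups compared have unequal shares of it.

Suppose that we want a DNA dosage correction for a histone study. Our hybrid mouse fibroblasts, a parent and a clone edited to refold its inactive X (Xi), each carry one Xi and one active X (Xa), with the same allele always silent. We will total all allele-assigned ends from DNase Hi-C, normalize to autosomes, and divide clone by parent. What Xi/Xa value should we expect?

The total is meant to report quantity, yet the things counted also differ in shape, and any contribution from shape will be booked as quantity. Folding probably acts like symbol visibility or crossing fibres, altering how many contacts are recovered within a chromosome. The direction has to be learned from this system: these cis pairs favour the Xi.

For illustration, a parent reading 1.1 and a clone reading 1.2 leave a quotient near 1.1, although the truth is 1. The dosage correction would then understate histone signal per Xi.

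Division fails because the inflation can be greater in the clone. Estimate each library separately from trans pairs, which join different chromosomes, excluding those between the two Xs. Assign every end by its own variants. Divide the Xi/Xa count ratio by the corresponding parental ratio summed over autosomes, leaving out clear outliers. Expect both lines to come out close to 1.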